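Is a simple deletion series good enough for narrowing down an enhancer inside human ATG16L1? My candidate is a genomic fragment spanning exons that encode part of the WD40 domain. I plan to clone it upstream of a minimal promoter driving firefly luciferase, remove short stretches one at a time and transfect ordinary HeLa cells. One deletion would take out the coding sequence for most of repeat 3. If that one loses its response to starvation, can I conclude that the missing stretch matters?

Compare each deletion directly with the intact fragment, after normalizing firefly activity to a cotransfected Renilla reporter. That comparison answers your question.

Removing a WD40 repeat is misleading when cells have to rely on the shortened ATG16L1 protein. In reconstituted HeLa knockouts, a one-repeat deletion essentially abolishes canonical LC3 lipidation, while a whole-domain deletion permits it, with slower induction and lower basal turnover. Results differ between labs, so people mapping the protein need to check their mutants against full-length and whole-domain constructs, over time and for basal turnover.

Your fragment, however, sits upstream of the promoter and is being tested as regulatory DNA. The protein it controls is luciferase, which is identical in every construct, and the cells keep their own intact ATG16L1. There is no incomplete propeller to misfold or get in a partner's way.

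Run the usual replicate transfections in fed and starved cells, including the empty reporter. If the repeat 3 deletion loses induction, conclude that this stretch of DNA contributes to the reporter's response, and subdivide it next.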